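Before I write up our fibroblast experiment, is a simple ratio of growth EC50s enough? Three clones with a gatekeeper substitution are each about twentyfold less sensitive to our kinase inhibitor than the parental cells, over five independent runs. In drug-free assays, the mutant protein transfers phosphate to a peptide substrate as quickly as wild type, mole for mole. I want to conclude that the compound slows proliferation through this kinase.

The ratio is enough. Extra inhibitor controls are useful when a sluggish mutant makes cells rely on another kinase that the compound also hits, concealing resistance. Your peptide assay shows an enzyme with normal activity, and the resistance is plain to see. Divide each clone's EC50 by the parental value from the same run, average the logarithms across runs, and back-transform the mean and confidence limits. Report those values as support for on-target growth inhibition over the concentrations that affect the parental cells.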